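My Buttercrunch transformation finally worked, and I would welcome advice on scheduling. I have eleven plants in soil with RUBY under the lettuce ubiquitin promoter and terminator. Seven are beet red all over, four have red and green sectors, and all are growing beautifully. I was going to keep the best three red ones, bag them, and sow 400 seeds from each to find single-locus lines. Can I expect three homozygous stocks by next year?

Don't promise them yet. Your solid red plants may give only 0–50 selfed seeds apiece, however good their growth or yellow their pollen. Such plants seem to be largely male sterile, but they can set seed with wild-type pollen.

1. Start sowing wild-type Buttercrunch now, at staggered dates. From the first flower on each red plant, wipe donor pollen over the stigmas. Tag these heads and pick them about two weeks later, letting the rest self. This step matters most.
2. Keep all eleven. Sectored plants usually set seed and can have fully red offspring.
3. Count filled seed before booking space. Expect tens per line.
4. Score 40–50 cross progeny per line. The pigmented fraction is 1 − (1/2)^k for k unlinked loci, so half suggests one and three quarters suggests two. Record patchy seedlings separately, and genotype greens if they are in excess.
5. Progeny-test any red selfed offspring before calling them homozygous, and be ready to maintain hemizygotes.

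If plentiful seed matters more than deep color, retransform using the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator.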